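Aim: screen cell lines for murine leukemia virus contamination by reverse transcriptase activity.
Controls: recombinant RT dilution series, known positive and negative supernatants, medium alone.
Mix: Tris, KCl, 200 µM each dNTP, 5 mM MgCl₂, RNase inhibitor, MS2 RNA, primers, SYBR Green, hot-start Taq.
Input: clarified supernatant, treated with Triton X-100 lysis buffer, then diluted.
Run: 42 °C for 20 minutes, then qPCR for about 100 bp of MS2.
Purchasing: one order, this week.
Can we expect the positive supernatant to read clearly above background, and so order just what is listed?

Reverse transcriptases differ in their metal preferences, and the magnesium catches my eye because the murine leukemia virus enzyme is traditionally assayed with manganese. That preference depends on the template, however, and is most marked on synthetic homopolymers. MS2 is a natural, mixed-sequence RNA, and Moloney MLV reverse transcriptase routinely copies such RNA in a few millimolar magnesium during ordinary cDNA synthesis. The four dNTPs total 0.8 mM, leaving roughly 4 mM magnesium free. I see no need for manganese, which could also compromise the PCR sharing the tube.

The enzyme in a virion isn't identical to an engineered recombinant standard, so I should also consider access and temperature. Triton releases it from the enveloped particle, and wild-type MLV enzyme works at 42 °C. Twenty minutes is ample for about 100 bases, and because the product is then amplified exponentially, even somewhat reduced activity should cost only a few cycles against the wide margin expected from a productively infected culture.

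Supernatant also differs from clean enzyme buffer, carrying serum, nucleases and possible inhibitors. Clarification removes cells and debris, dilution reduces both medium components and detergent, and the RNase inhibitor protects the template. The known positive supernatant tests this whole path, while the recombinant series separately shows that the reaction mix works.

As for background, Taq has weak reverse transcriptase activity of its own, but the hot-start form is held inactive during the 42 °C step. Cellular polymerases released by dying cells can add a little signal, and the amount may vary among lines. That could matter for interpreting a borderline unknown, but it is unlikely to approach the signal from a virus-producing culture. The negative supernatant and medium control already provide the relevant baselines.

The chemistry suits this enzyme on this template, and the controls cover the differences between purified protein and real samples. I expect the positive supernatant to read clearly above background, so place this week's order for just what is listed.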